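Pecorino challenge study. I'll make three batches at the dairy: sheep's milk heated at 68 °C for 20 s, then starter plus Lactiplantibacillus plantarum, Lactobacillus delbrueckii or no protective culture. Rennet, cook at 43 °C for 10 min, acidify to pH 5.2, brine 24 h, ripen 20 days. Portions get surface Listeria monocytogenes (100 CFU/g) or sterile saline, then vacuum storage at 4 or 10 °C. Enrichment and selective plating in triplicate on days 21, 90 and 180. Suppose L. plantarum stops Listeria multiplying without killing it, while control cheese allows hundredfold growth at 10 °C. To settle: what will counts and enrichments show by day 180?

I start with what each method sees. Plating counts viable Listeria that can grow on selective agar, while enrichment only asks whether any recoverable cells are in the test portion. Neither distinguishes the inoculum from a dairy contaminant.

Could resident Listeria distort the result? Heating at 68 °C for 20 seconds falls short of pasteurisation but should substantially reduce the low numbers that milk might carry, and acidification restrains survivors. Brine or equipment could reintroduce some, but they would need to approach 100 CFU/g, or greatly outgrow the inoculum, to shift the counts. That is unlikely, and the saline portions would reveal it, since a 25 g enrichment detects levels roughly a thousand times below the challenge dose.

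Could survivors be hidden instead? At 100 CFU/g, a tenfold homogenate holds 10 CFU/mL, so plating 0.1 mL gives about one colony, and roughly a third of plates would be blank by chance. Spreading 1 mL across several plates gives about ten. A representative 25 g portion, including the inoculated surface, holds about 2,500 cells. Even allowing for acid and salt injury, that is ample for enrichment, where dilution and buffering relieve the inhibition. If L. plantarum offered no protection, I would see counts rising alongside the control, with the same positive enrichments.

By day 180, then, I expect the L. plantarum cheese to remain near 100 CFU/g, with noisy low counts, and the control at 10 °C to reach about 10,000 CFU/g. Both should be enrichment-positive, while saline portions should be negative. At 4 °C I expect slower control growth and continued positive enrichments, and the supposition doesn't determine the L. delbrueckii counts. Protection will appear as a roughly two-log difference in counts at 10 °C, with viable Listeria still present.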